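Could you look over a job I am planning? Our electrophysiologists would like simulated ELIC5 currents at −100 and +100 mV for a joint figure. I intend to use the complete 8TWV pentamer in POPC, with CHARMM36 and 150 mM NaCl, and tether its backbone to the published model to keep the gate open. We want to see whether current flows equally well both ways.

Those tethers will make ELIC5 rectify falsely, leaving outward conductance correct but inward conductance about fourfold low. First ease them off and run four replicates of about 1 µs without voltage or backbone restraints, keeping the agonist bound. Select at least two still-open snapshots after the RMSD flattens, tether each backbone to its snapshot at 5 kcal/mol/Å², and then apply your voltages. Inward conductance recovers and the rectification ratio more than halves, though outward conductance overshoots by about three-quarters. Make the figure from these runs, showing both polarities.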